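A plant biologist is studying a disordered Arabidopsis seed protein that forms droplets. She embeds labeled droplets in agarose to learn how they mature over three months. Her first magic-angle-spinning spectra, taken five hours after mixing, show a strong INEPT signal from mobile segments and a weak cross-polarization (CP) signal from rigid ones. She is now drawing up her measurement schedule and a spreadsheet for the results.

Question 1. What trends should her spreadsheet be able to fit?

Answer. It needs independent curves for the two signals. CP may grow to a plateau, while INEPT may slip by around a tenth and then rise for weeks with narrowing lines. A forced decay would miss even the direction of that change. The reason is that INEPT area scales approximately as N × exp(−tH/T2H − tC/T2C). Here N counts mobile protein, tH and tC are the summed proton and carbon transfer delays, and T2H and T2C are the corresponding transverse relaxation times. Quicker tumbling, the likely cause of a late rise, lengthens those times and can more than compensate for protein lost to solid.

Question 2. How should she schedule and analyze the measurements?

Answer. She should collect both spectra frequently through day two, starting any new rotor immediately after packing. Her five-hour point already contains solid. The initial slopes should be fitted separately, since they can disagree, perhaps because neither experiment sees protein with intermediate motion. Visits should continue after CP stops changing, with about 10% uncertainty allowed between them. She should not borrow timings from a bulk condensed phase, where CP may grow more slowly and both INEPT changes may be smaller.

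Question 3. If INEPT is higher in month three, what can she conclude?

Answer. The increase alone demonstrates neither extra liquid nor loss of solid. She should compare integrals and widths, look for newly resolved J multiplets, and measure both relaxation times early and late. If dividing each area by its exponential factor removes the increase, faster motion is a sufficient explanation. To exclude cleavage and dissolution, she should confirm that droplets survive in parallel samples and examine their supernatants on gels for fragments or more intact protein. Support for the late rise is narrow and reports conflict, so these checks must establish it for her protein. Uniform solidification or RNA that suppresses aging could prevent it.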